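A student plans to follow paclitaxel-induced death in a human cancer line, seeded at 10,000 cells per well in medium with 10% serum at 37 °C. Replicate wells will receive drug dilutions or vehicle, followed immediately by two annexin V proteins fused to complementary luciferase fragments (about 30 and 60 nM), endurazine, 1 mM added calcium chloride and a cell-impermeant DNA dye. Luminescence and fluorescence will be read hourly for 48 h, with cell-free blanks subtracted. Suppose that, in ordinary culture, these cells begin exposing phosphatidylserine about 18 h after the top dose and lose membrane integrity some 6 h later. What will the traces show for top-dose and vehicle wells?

Annexin binding to exposed phosphatidylserine brings the luciferase fragments together, whereas the dye reaches DNA only after membranes fail. Could two days in the reagent alter death? Annexin at tens of nanomolar barely binds healthy cells, the added calcium is modest, and endurazine is suited to prolonged live-cell use, so an appreciable shift is unlikely. Vehicle wells also contain the same mixture.

Top-dose wells should therefore stay near baseline until luminescence rises at about 18 h, with fluorescence following at about 24 h, indicating apoptosis and then secondary necrosis. Luminescence may later plateau or decline. Vehicle wells should remain low in both channels, drifting up slightly with growth and background death.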